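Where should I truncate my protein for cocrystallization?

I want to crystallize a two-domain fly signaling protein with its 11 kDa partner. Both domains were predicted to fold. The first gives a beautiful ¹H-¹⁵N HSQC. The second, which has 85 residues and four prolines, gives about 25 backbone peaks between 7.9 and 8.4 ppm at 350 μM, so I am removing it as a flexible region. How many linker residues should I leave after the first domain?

Hold off on choosing a cut, because you could be deleting a folded part of the binding site. Domain two should give 80 peaks. Self-association can broaden a structured core beyond detection and leave just the coil-like signals you describe.

Rerun it near 20 μM with far more scans, then titrate CHAPS into that dilute sample toward 10 mM without changing pH or temperature. Count peaks at low contours, and use the mildest condition approaching 80. The arrival of many dispersed peaks argues for a fold. Disorder becomes likelier if nearly all 80 are sharp and remain bunched. These conditions have only narrow support, so adjust them as needed and check size by light scattering.

Next, find out whether the complex needs this domain. Leave out CHAPS, which could hinder binding, and observe ¹⁵N-labeled partner with slightly more than one equivalent of unlabeled domain two. Track weakening as well as movement, alongside a nonbinding control. Aggregates can stick nonspecifically, so also compare the partner's affinity for domain one and for the two-domain protein. If domain two strengthens binding, retain it.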